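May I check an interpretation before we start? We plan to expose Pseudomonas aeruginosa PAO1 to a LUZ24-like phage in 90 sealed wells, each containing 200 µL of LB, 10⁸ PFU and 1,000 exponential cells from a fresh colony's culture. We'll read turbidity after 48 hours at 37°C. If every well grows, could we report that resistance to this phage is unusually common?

Most people would blame an oversized inoculum, but at the usual few mutants per 100,000 cells, only about three of your wells should start with one. The real gap is that your readout can't distinguish inherited resistance from a temporary failure to be infected. Surface molecules rise and fall with nutrition and growth phase, and a cell displaying few receptors may keep dividing among abundant phage.

These phages bind the polysaccharide Psl. Exponential cells in LB can have only about a tenth as much on their surface as cells in minimal medium, which is probably why killing in LB can be so poor. Ninety cloudy wells might therefore hold mostly sensitive cells. You would overstate resistance, and the real receptor mutants would be lost in the crowd.

You can only count mutants in a medium where the phage clears the parent. Experience differs from lab to lab, so establish that with your own stocks. Run 24-hour growth curves from 10⁵ CFU/mL, with and without phage at an MOI of 1, in LB and in MOPS minimal medium with 20 mM acetate, calcium and iron. If only acetate clears, move the precultures, selection and purification into it. Use 10⁴–10⁵ cells per well, wait 36–48 hours, and adjust the inoculum until 20–80 wells stay clear. Before reporting a frequency, confirm in that same medium that purified survivors grow with phage while the parent dies.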